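Sparse colonies from a broth culture of Candida yeast lacking the enzyme Cht3 might suggest poor survival. But these cells fail to separate after dividing, and each cluster founds just one colony, however many living cells it holds.

Light scattering can mislead similarly. Purified gene delivery vectors can appear several times their true diameter because they cling together, probably through surface sugars. Neither the agar plate nor the light beam distinguishes a crowd from an individual.

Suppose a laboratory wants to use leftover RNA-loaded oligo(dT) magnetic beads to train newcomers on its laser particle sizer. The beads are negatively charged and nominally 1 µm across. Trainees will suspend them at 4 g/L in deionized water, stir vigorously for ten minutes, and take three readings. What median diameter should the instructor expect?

Answering from the label assumes that each bead crosses the beam alone. When units join, an instrument reports fewer, larger objects. A bead clump would register just as a yeast cluster or vector aggregate does, and the instructor might blame the high reading on the trainees.

The analogies cannot say which liquid causes clumping, and electrostatics, which favours pure water, gets it backwards. Expect a volume median near 6 µm, despite the stirring. In Tris buffer with 0.5 M lithium chloride and 1% of the detergent SDS, the same beads stay near 1.1 µm. Probably the RNA ties them together and the detergent holds them apart.

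For a single-bead demonstration, use that buffer, apply an ultrasonic probe for a minute at about 50 kW/m³, and inspect a drop under the microscope.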